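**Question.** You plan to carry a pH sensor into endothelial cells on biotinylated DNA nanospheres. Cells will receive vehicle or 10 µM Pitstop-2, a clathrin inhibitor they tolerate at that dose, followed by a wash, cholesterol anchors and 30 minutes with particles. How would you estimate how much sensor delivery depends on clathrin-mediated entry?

**Model answer.** Toxicity is the obvious concern, but the dose is tolerated. The harder problem is that one treatment must reveal one process's share of an outcome. If it also weakens another contributor, its intended target gets credit for both. Clodronate liposomes injected to kill a mouse's abdominal macrophages also kill liver macrophages, so their effects can be assigned to the wrong cells.

Delivery requires attachment and then entry. Any attachment lost to Pitstop-2 would be scored as blocked entry, exaggerating clathrin's role.

Pretreatment with endocytosis inhibitors does lower nanosphere binding to these cells, even with synthetic anchors, for unknown reasons. I would therefore expect both surface and internal signals to fall, and measure each. I would fix the cells, saturate external particles with one streptavidin colour, permeabilise and apply another, then divide each background-subtracted signal by its vehicle value. An internal ratio well below the surface ratio probably means impaired entry. If the ratios were similar, lost binding could explain the result, and I would assign no share to clathrin.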